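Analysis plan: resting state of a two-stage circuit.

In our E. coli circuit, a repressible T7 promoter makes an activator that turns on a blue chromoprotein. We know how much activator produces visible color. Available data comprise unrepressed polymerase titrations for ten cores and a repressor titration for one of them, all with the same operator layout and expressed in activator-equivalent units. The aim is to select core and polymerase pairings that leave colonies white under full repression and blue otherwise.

Resting activator will be predicted separately for each pairing, because leak survives saturating repressor and grows with drive. Assuming background or one shared floor would wrongly pass strong cores.

We will fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, where R is repressor and x is polymerase level divided by the core's K_A. Unrepressed data supply α, β, K_A and a free m. The repressor curve supplies K_R, n and δ = (floor − β)/x.

Pairings pass if β + δx lies below the color threshold and unrepressed output exceeds it. We will verify floors with another core and polymerase level.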